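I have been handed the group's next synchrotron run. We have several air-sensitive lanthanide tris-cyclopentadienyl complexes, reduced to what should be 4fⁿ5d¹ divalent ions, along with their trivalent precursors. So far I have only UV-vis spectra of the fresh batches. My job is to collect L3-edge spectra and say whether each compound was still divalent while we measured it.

My instinct is to look for a big peak shift, but 7–8 eV requires an added 4f electron. A 5d electron usually gives 1 eV or less, so I could mistake good samples for dead ones.

What I really need is the precursor's faint shoulder, which reduction removes. In d²μ/dE² it becomes a separate minimum 2–3 eV below the absorption maximum. I will normalize everything and use one grid, with the least smoothing that makes that minimum repeatable.

Since I am arguing from an absence, I must show that I could have seen it. That means packing 1:1 mixtures too. If precursor and mixture show the dip and my sample does not, at similar noise, I can say predominantly divalent. A shallow dip means trivalent contamination. Percentages would take a whole mixture series.

I should request vacuum, an unfocused beam, a simultaneous foil and 100 K or below. I will compare first and last scans for ingrowth, check for the small downward peak shift, and finish with air exposure to see that shift reverse.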